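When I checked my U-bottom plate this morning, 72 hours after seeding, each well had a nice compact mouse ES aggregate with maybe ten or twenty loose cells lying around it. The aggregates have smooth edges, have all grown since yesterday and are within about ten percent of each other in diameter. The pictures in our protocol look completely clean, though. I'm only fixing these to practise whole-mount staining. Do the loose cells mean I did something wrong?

No, you haven't done anything wrong. Ten or twenty loose cells around an aggregate at 72 hours is normal. A few cells never join, others are shed or die as the aggregate grows, and the U-bottom collects them all exactly where you're looking. Smooth edges, steady growth and diameters within ten percent are what matter, and protocol pictures tend to show the tidiest wells.

Go ahead and fix them. Collect them with a wide-bore or cut P1000 tip, rinsing the tip and tube with 1% BSA in PBS first so they don't stick. Let them settle for a couple of minutes and wash once in PBS, which will remove most of the loose cells. If your protocol doesn't specify, 4% PFA for 30 to 60 minutes at room temperature is a good start, followed by three washes. They'll keep in PBS in the fridge for a week or two.

For practice, choose an antibody that already works in your lab, incubate overnight at 4°C, and include DAPI and a few secondary-only controls. Fix more than you need, since it's easy to lose some during washes. Holding the tube against a dark background and leaving about 50 µl behind each time helps a lot.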